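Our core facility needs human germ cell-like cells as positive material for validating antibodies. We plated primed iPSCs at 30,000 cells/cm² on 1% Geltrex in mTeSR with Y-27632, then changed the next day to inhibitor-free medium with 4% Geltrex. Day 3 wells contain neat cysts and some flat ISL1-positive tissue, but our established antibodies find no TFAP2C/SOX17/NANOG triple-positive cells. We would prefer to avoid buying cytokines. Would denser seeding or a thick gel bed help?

Triple-positive cells arise in this system when amnion-like cells form first and induce their neighbours, probably through BMP and WNT signals. Getting that mixture requires an early overlay. Yours went on a day after seeding, which gives epiblast-like or amniotic tissue without germ cell-like cells. Neither density nor a gel bed rescues that.

Keep your coating and density, and change the schedule:

1. Seed in mTeSR with 10 µM Y-27632.
2. Two hours later, gently replace the medium with mTeSR containing 4% Geltrex, mixed cold, and 10 µM Y-27632.
3. At 24 hours from seeding, supply fresh overlay without the inhibitor, and renew it daily.
4. On day 3, repeat your triple stain and divide positive cells by all cells.

Expect irregular cysts with small positive clusters, amounting to a few percent of cells. Why timing matters is unresolved, and two hours is not a proven optimum. Before preparing a large batch of slides, try overlays at 2, 12 and 24 hours with your line and choose by marker counts.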